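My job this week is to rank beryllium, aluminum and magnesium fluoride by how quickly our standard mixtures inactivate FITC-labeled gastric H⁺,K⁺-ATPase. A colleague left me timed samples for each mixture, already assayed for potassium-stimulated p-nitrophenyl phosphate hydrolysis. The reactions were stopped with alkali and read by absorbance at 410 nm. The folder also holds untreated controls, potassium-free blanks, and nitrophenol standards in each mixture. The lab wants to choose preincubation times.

Aluminum fluoride alongside FITC makes me check what the detector measured. When the signal is the dye's emission, this complex can quench it nonspecifically and imitate a conformational change. These readings, however, are absorbances of released nitrophenol. The brightness of the label plays no part in them, so all three mixtures stay in and I can analyze the time courses normally.

The substrate is also appropriate. FITC blocks ATP binding, but the labeled enzyme still hydrolyzes p-nitrophenyl phosphate.

1. I will convert absorbance to product using the matching standards, making sure that the readings lie in their linear range.
2. I will subtract the potassium-free blanks, then divide by assay time and protein amount to get specific activity.
3. I will express each point as 100 × treated activity/untreated activity, matching the preincubation times so that ordinary loss of activity is accounted for.
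4. I will fit each course to A(t) = A∞ + (A₀ − A∞) × exp(−kt), where A₀ is the starting activity and A∞ is the final activity. The residuals will show whether one exponential is adequate.
5. I will calculate each half-time as 0.693/k and rank the mixtures, reporting uncertainties and concentrations. If inhibition is already complete at the first sample, I can give only an upper limit for that half-time.
6. I will recommend preincubating for at least seven half-times, which takes a single exponential more than 99% of the way to its plateau. Any remaining activity goes in the report too.

The ranking will apply to these recipes at the temperature and pH used. Aluminum fluoride gets the same fit and the same confidence as the other two, with no extra correction.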